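A mouse geneticist would expect a fluorescent reporter to stay dark until its stop cassette is removed. In Ai65F mice, however, some blood vessels light up without the enzyme that removes it. The cause is unknown, and the glow is easily misread as expression of the gene under study.

Likewise, a microbiologist may count on preservative doses of azide to shut down a Salmonella biofilm. The cells remain active, possibly through azide-insensitive metabolism, so their dispersal can seem to need no energy. Both workers rely on a zero that they haven't measured.

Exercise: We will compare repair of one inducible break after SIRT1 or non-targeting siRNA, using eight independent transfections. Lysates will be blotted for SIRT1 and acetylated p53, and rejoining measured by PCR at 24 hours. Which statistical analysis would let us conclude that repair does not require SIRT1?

Solution: Our assumed zero is SIRT1 at the break. As with the azide-treated cells, surviving activity could make a dependent process look independent, since one site probably needs few molecules. An equivalence test could show that repair is similar, but could not show that SIRT1 was missing.

Strong depletion by both lysate measures can leave considerable local recruitment, sometimes delayed. The analysis therefore needs ChIP for SIRT1 and H4K16ac beside the cut, before induction and 0, 4, 16 and 24 hours after it. Express signals as percent input, subtract IgG, and normalise the mark to total histone. Divide knockdown occupancy by control occupancy wherever the control clearly exceeds background. Interpret equivalent repair as dispensability only if occupancy remains near background, with acetylation elevated throughout.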